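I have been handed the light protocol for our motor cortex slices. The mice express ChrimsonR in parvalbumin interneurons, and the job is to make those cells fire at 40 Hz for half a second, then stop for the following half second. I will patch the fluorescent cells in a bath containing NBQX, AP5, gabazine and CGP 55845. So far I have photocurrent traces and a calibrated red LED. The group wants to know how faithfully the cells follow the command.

ChrimsonR, inhibitory cells and a sharp time boundary make me pause over 40 Hz. If I were using these cells to silence cortex in a behaving mouse, the surrounding circuit could stay suppressed into the next task period, well beyond what the decay constants predict. I would then start around 10 Hz and look for the slowest train that silenced it.

But my bath blocks fast glutamate transmission along with GABA-A and GABA-B receptors, and I am measuring spikes in the cell that carries the opsin. There is no synaptically suppressed network whose recovery I must wait for. What matters is the photocurrent and the cell's own membrane, so I can reason from their kinetics as usual and go ahead at 40 Hz.

First, I will look at the existing traces to see how much current remains 25 ms after a flash, since that is my pulse spacing.

Second, I will let the blockers equilibrate, keep the temperature steady, and note resting potential and access resistance for each cell.

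Third, in current clamp, I will give single 2 ms flashes and raise the intensity until each reliably evokes one spike. Too much light could produce doublets.

Fourth, I will deliver 20 pulses at 40 Hz and repeat the train, leaving generous dark intervals for the opsin to recover from desensitization.

Fifth, I will calculate fidelity as the number of pulses followed by exactly one spike divided by the number delivered. I will also measure latency and jitter, and count any spikes in the dark half second.

If late pulses fail or extra spikes appear, I will adjust intensity and width. Then I will report the results cell by cell, with the light settings and bath conditions attached.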